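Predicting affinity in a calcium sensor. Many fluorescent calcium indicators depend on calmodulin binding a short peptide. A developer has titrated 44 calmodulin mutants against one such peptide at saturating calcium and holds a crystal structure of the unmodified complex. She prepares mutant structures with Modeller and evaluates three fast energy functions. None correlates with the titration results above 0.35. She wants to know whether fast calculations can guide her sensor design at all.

These results cannot yet answer her question, because all three functions received structures from the same source. A modeling program can misplace atoms consistently enough to handicap several scores at once, even with an excellent template. Minimization makes only local adjustments, side-chain repair does not move the backbone, and an average retains whatever its members have in common.

The remedy is to cross builders with scores. Produce roughly 20 structures of the parent and each mutant with Modeller, and as many with Rosetta. Use one template and one minimization protocol throughout. Evaluate both sets with all three functions, preserving each function's preparation step, and correlate the per-mutant means with ΔG = RT ln Kd. Enlarge the ensembles if agreement has not leveled off with model number. Compare the six pairings by bootstrap resampling of mutants, and confirm the best on mutants excluded from selection.

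A change of builder can turn a weak score into a moderately useful one. That expectation rests on limited antibody work, however, and the procedure assumes that the peptide keeps its binding orientation.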